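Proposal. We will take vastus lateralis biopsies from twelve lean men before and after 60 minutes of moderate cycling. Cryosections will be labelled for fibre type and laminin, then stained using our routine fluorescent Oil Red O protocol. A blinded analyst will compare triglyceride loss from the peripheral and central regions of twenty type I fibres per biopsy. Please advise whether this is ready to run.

Review. Your outcome is a contrast between locations, so it depends on the label being equally faithful at each. Where a label's errors vary with position, they become part of the contrast. Blinding offers no protection, because the analyst accurately measures an image that is already skewed.

Your label is Oil Red O, and your locations are the fibre's edge and interior. The dye detects relatively few droplets, possibly because of its background, and may also stain membrane lipids near the edge. You risk reporting selective peripheral use in men who have used triglyceride throughout the fibre.

Please revise the staining before you start. Oil Red O overweights the periphery relative to BODIPY 493/503, and after this kind of exercise it can show depletion only there, while BODIPY shows comparable central and peripheral losses. Make BODIPY the primary stain. Mount each man's two biopsies on one slide, complete the antibody labelling, and stain the fixed sections for 20 minutes in the dark. Excite at 488 nm, report your emission window, and image within about a day. Calculate percentage stained area for each region and test the region-by-time interaction. Since BODIPY has not been proven unbiased either, reserve some tissue for electron microscopy if you can.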